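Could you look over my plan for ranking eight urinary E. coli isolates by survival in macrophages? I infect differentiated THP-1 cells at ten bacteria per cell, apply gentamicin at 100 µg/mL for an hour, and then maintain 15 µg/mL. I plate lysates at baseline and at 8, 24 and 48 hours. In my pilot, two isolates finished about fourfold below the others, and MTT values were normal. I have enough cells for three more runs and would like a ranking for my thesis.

Use those runs to count what comes out of the macrophages as well as what stays inside. Your two low isolates may be killed efficiently, or they may leave alive and meet the gentamicin. Lysates look the same either way. MTT averages over the monolayer and can overlook scattered dying cells that expel their bacteria.

First, establish how long you can withdraw the drug. For each isolate, incubate macrophage-free supernatant in antibiotic-free assay medium and plate samples at 0, 30, 60 and 120 minutes. Whether released bacteria divide this soon is unsettled, and turbidity is too insensitive to tell you. Use two hours if counts stay flat. If they rise, choose a shorter interval and confirm that it still yields colonies.

Then run the experiment as follows.

1. Obtain the starting count, L0, from washed wells lysed after the 100 µg/mL treatment.
2. Hold separate wells at 15 µg/mL for each harvest.
3. At 6, 22 and 46 hours, or later for a shortened interval, rinse the appropriate wells twice and feed them drug-free medium. Plate the final rinse to check for leftover bacteria.
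4. At harvest, remove and plate the whole supernatant without rinsing first, concentrating it if needed. Its count per well is S.
5. Lyse the cells underneath and plate them to obtain L.

Order the isolates by retention, L/L0, and print the release fraction, S/(S+L), and total recovery, (S+L)/L0, beside each. If your bottom two release little, clearance is a reasonable reading. If they release much more than the rest, this assay cannot establish that they survive poorly. That holds even if adding S leaves them last, since earlier departures are already dead and uncounted.

Compare all three windows before estimating cumulative loss. If you can, film some wells to see whether the supernatant colonies come from ejected bacteria or detached infected cells.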